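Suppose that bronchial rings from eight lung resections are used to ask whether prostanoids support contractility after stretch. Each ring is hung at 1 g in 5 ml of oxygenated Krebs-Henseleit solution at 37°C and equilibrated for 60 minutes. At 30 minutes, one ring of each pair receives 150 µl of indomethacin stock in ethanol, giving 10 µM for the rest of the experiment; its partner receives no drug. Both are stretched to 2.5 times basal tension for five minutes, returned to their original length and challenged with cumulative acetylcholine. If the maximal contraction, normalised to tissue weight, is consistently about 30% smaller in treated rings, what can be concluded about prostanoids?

The treated ring receives solvent as well as drug, so both amounts matter. Adding 150 µl of ethanol to 5 ml gives about 2.9% by volume, or roughly 0.5 M. That is 50,000 times the indomethacin concentration and about 30 times a typical blood-alcohol driving limit. Bath vehicle is usually kept near or below 0.1%, and the partner ring receives none.

Ethanol at this level alters ion channels, calcium handling and smooth muscle contraction, and could plausibly produce the entire 30% reduction. It enters a small ring within minutes and acts for at least 35 minutes before acetylcholine is added. Evaporation is unlikely to help enough: ethanol strongly favours water over gas, so ordinary bubbling would remove roughly 1% per minute or less. Indomethacin at 10 µM should inhibit cyclooxygenase well over the same period, but neither pairing nor weight normalisation separates the two actions.

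Nothing specific can therefore be concluded about prostanoids. The result shows only that indomethacin plus about 3% ethanol reduces maximal contraction. The experiment should be repeated with 5 µl of 10 mM stock, giving 0.1% ethanol, and the same ethanol volume in the partner bath. Unstretched pairs would then show whether any remaining effect is specific to stretch.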